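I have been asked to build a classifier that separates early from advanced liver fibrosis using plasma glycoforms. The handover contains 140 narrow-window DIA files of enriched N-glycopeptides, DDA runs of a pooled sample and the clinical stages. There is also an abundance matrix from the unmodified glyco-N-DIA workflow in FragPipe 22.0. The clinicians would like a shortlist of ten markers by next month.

My classifier can only select features that reached the matrix. This workflow leaves glycans without UniMod identifiers out of its library, so almost half the identified candidates may never have been quantified. Requesting further pool injections or searching more glycans would leave that barrier intact.

I will first collapse the accepted DDA hits and the library to unique peptide-glycan pairs, then compute exported over identified, in total and by composition.

Next I need to see what the DIA files contain. Direct Byonic searching with MS1-derived precursors should reveal the most. I will allow two precursors per scan, 10 ppm for precursors and 20 ppm for fragments, at a 1% false discovery rate per run. DIA-Umpire would probably deliver a quarter as much, and MSFragger in DDA mode barely anything.

For missing compositions, I will try extending the builder's UniMod table. That fix is unproven, as is quantifying direct hits from MS1, so I must repeat the audit and see restored glycans in the matrix. Otherwise, I will label the shortlist as drawn from a subset. Each finalist gets a Y-ion and monoisotopic check.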